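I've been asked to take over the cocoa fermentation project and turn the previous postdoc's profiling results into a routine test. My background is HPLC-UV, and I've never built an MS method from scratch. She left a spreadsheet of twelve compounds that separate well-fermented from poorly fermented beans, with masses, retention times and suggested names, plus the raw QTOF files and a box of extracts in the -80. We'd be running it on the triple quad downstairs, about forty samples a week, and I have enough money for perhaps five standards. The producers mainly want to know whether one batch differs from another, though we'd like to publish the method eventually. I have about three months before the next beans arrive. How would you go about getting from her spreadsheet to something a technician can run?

I'd build one MRM method for all twelve compounds, reporting responses relative to a pooled reference extract. That is enough to compare batches, and doesn't require twelve standards or even twelve correct names.

- In weeks one and two, check each feature in the raw files. Merge adducts and in-source fragments, treat the names as provisional, and extract MS/MS spectra, reacquiring any that are missing. Pool some good and poor extracts into single-use aliquots, keeping the rest separate.
- Order standards early. I'd buy four for the strongest markers with credible identities, plus one internal standard absent from cocoa. Confirm identities by retention time and MS/MS before tuning on a standard. If the marker is really an isomer with different fragments, the standard's transitions could miss it entirely.
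- In weeks three to six, transfer the method using her column, gradient and polarity. Run product ion scans on the pool at roughly 10, 20, 30 and 40 eV, choose two transitions per compound, and refine the energies. Aim for 12 to 15 points across each peak. Ask whoever runs the triple quad to join you for the first day or two.
- In weeks seven to ten, test a dilution series and work where response is proportional, since co-eluting material suppresses MS signals in a way you won't have seen with UV. Check carryover, autosampler stability and replicate extractions on three days, aiming for CVs below 15 to 20%. Rerun her extracts to confirm that the groups still separate.
- Finally, have the technician run your written procedure unaided, with blanks, randomised samples, the reference every eight to ten injections, and clear pass criteria.

If any beans remain, freeze a large homogeneous powder to extract with every run. Otherwise, make one from the first delivery. Drop unreliable markers, since six good ones may be plenty, and consider HPLC-UV if abundant compounds such as epicatechin provide most of the separation.

For publication, add calibration, recovery, matrix effects and quantification limits for the confirmed compounds, then test the panel blind on new batches against cut-test scores.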